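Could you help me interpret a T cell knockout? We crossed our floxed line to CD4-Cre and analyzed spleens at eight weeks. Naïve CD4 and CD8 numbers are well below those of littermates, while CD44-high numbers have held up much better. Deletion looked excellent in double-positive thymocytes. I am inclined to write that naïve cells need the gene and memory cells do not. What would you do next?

Genotype the surviving CD44-high cells themselves. Sort their CD62L-positive and CD62L-negative fractions alongside naïve cells, separately for CD4 and CD8, and run PCR for floxed and deleted alleles.

Even excellent thymic deletion leaves a few intact cells. As mutants decline, these can proliferate, upregulate CD44 and dominate, even in mice as young as yours.

If those fractions retain the gene, write that mutants failed to persist or compete and were replaced. Drop the claim that memory cells can do without it. If they are fully deleted, your interpretation remains worth testing.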